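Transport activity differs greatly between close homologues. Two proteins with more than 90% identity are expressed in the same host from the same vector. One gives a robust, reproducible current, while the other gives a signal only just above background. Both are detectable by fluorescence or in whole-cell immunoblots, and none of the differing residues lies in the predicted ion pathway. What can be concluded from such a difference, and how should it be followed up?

The difference shows only that one construct produces more current in this host. Current depends on both the number of working molecules at the surface and the rate of each, and neither total fluorescence nor a whole-cell blot separates these. The likely explanations, in order, are:

1. Less protein reaches the plasma membrane. A single substitution can cause retention in the endoplasmic reticulum. Measure surface protein by biotinylation or an extracellular tag, and try export signals or a lower expression temperature.

2. Less of the protein is properly folded or has its cofactor. A fused fluorescent protein can glow even when its partner is inactive. Compare the two by fluorescence-detection size-exclusion chromatography, and supplement any cofactor. A tag can itself suppress current, so test both untagged too.

3. The assay conditions suit only one homologue. Vary voltage, pH, substrate and stimulus strength to look for a shifted optimum or different selectivity.

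4. Turnover or open probability really is lower. Residues far from the pathway can alter conformational changes or oligomerization, so their location does not exclude this.

After resequencing both plasmids, the quickest discriminating experiment is to measure current and surface expression in the same batch of cells, with uninjected or empty-vector controls, across three independent batches. Titrate the strong construct down until its surface level matches the weak one, which avoids dividing one near-background number by another. If the currents then match, delivery explains the difference. If a gap remains, pursue folding, conditions and kinetics.

For microbial rhodopsins in oocytes, also try both with an N-terminal targeting leader (residues 1 to 105 of the rat gastric H+/K+-ATPase β-subunit) and the Kir2.1 trafficking signal between the rhodopsin and any C-terminal tag. This addresses both poor delivery and tag interference, though it may not help every protein. If the gap closes, it probably did not reflect transport rate.

To locate the cause, make reciprocal chimeras with junctions in conserved stretches, then swap individual residues within the responsible segment. Divergent termini are a good first swap because they often affect trafficking. The most convincing result is a substitution that both rescues the weak protein and impairs the strong one, although several may be needed together.

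If surface expression stays too low to measure, try another host or compare purified proteins in liposomes. Until then, report "smaller currents under these conditions" rather than "lower transport activity".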